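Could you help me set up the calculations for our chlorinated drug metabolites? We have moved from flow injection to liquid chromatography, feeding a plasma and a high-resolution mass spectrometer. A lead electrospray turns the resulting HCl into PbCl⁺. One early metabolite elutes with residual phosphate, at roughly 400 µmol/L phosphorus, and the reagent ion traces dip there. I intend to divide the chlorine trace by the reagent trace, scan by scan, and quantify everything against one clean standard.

Leave out the scan-by-scan division, because it will inflate that early peak. Expect the fractional loss of PbCl⁺ to be only about a third of the reagent dip. Lead prefers chloride to nitrate in water, and such formation constants are a useful guide to its gas-phase selectivity. The missing reagents become PbH₂PO₄⁺, which probably goes on reacting with HCl, though less efficiently.

1. Extract the PbH₂PO₄⁺ trace and see whether it rises during the dip.
2. Using the mobile phase composition at that retention time, inject constant chlorine with increasing phosphate.
3. At each level, record S, the chlorine response relative to the phosphate-free injection, and f, the fraction of original reagents left.
4. Fit S ≈ f + α(1 − f), where α is the new ions' apparent relative reactivity.
5. Subtract the chlorine background, divide each scan by its fitted S, and integrate.

The equation is an unvalidated approximation, and the supporting evidence is limited to model compounds at up to about 500 µmol/L phosphorus. Stay within your own fitted range, and check recovery of a spike that elutes in the dip.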